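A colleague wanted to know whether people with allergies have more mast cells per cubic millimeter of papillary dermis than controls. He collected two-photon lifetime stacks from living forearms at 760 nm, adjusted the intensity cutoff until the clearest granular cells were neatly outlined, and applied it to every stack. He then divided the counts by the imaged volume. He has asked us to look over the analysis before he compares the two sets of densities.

The densities are not ready to compare, because one cutoff does not detect all mast cells equally well. In living dermis, short-lifetime cells give roughly 2.6 times the signal of long-lifetime cells, although unsensitized cultures would suggest the opposite order. A cutoff tuned on the clearest cells therefore tends to discard long-lifetime ones. If allergic skin has a larger short-lifetime share, it could appear to hold more mast cells even when the true densities are equal.

He should first look for faint, round, granular cells about 10 µm across in gaps in the collagen image. After fitting their decays, he should compare the brightness of both lifetime groups at matched depths and reset the cutoff to retain the dim group.

If those cells have too few photons to fit, he needs new images. At the same safe power, the new exposure is the old exposure × required photons / the dim group's binned photons.

Finally, he should rescan some allergic and control fields for longer with a lower cutoff. A rising long-lifetime fraction means the counts were still incomplete.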